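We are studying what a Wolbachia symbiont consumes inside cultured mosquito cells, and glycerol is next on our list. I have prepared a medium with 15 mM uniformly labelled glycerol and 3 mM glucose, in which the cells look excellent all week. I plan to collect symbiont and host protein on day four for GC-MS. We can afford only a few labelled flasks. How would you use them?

The 3 mM glucose is what catches my eye. In J774A.1 macrophages carrying Listeria, even 2.5 mM can keep glycerol label out of both host and bacterial amino acids while the cultures thrive. Glucose may hinder entry into the host, which the tracer must cross. Whether insect cells behave similarly is uncertain, so spend your first flasks on a pilot.

Grow the cells with glucose as usual. The macrophage procedure switches medium at infection, but your cells already carry the symbiont, so switch when labelling begins. Wash them into a glucose-free version of your medium containing 20 mM [U-13C3]glycerol, retaining glutamine and checking supplements for sugar. Give a matched flask the same medium plus glucose. Harvest both after about six hours, relying on the short exposure to protect the cells, and compare viability and symbiont numbers.

Read the host fraction first. Labelling only without glucose indicates interference. If neither fraction labels, you cannot judge symbiont glycerol use. Even with labelled hosts, slowly growing Wolbachia may make too little protein to register.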